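Can a test find less because you gave it more? Ocean chemists face this when measuring detergent-like compounds with dyes. Merge two extracts of the same seawater, and negatively charged compounds from one can make positively charged ones from the other undetectable, probably by pairing up with them.

Veterinary laboratories face it when testing sheep for a respiratory microbe by PCR. A full-strength nasal extract may test negative while its tenfold dilution tests positive, possibly because background DNA hampers amplification. Each test is being thwarted by something delivered with the thing it seeks.

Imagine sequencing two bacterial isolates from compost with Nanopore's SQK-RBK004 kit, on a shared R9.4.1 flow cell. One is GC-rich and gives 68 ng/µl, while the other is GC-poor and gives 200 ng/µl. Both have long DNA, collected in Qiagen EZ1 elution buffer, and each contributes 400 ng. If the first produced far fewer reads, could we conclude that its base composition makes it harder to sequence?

We could not, because matching the quantity of target has unmatched everything else in the tubes. The first reaction gets 5.9 µl of eluate and the second only 2 µl. The enzyme that attaches the barcodes corresponds to the dye or the PCR, and the buffer to their interfering substances. Any suppression would fall hardest on the weaker extract and masquerade as biology.

With swabs, the inhibitor may be DNA itself. Here the suspect is a buffer preservative, sodium azide, so the limit concerns volume. Although the evidence is slight, EZ1 eluate reportedly inhibits this kit above 2 µl, and that cap should outrank the 400 ng target. Dilute the stronger extract to 68 ng/µl with the same elution buffer, then use 2 µl of each plus 5.5 µl of water. Both reactions now contain equal buffer and 136 ng, an amount that can still close a bacterial chromosome without cleanup. Investigate base composition only if the gap persists.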